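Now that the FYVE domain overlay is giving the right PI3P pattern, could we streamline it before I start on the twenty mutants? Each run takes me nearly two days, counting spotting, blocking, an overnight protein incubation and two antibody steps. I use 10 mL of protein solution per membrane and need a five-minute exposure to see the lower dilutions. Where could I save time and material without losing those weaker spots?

You can probably get this down to one day and about a third of the protein. I'd keep the protein concentration and washes as they are, and make the savings here:

- Spot all the membranes in one session and store them dry, dark and desiccated at 4°C for use within a week or two. Narrow strips with the PI3P dilutions and a negative lipid are enough, unless you're looking for changed specificity.
- Use 2 to 3 mL in a snug tray or sealed bag, making sure the strip stays covered and moves freely.
- Replace the two antibody steps with an HRP-conjugated anti-tag antibody for one hour. This loses some amplification, which a more sensitive ECL substrate should recover.
- Try blocking and binding together, by putting the dried strip straight into fresh blocking buffer containing the protein. This saves a step and may strengthen weak spots, possibly because the blocker can't cover the lipid first.
- Try 1.5 hours with protein at room temperature. This is the change most likely to cost you weak spots.

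Before starting the mutants, run four wild-type strips side by side: the current method, the small volume with conjugate overnight, and the short version with and without pre-blocking, since the better order may depend on your membrane and buffer. Take the quickest one that still shows your lowest dilution with the negative lipid blank. If that means keeping the overnight step, set it up late in the afternoon and you'll finish the next morning.

Then run six or seven mutants per batch, each batch with wild type, and image the strips together. Keep the five-minute exposure and add a short one for the strong spots.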